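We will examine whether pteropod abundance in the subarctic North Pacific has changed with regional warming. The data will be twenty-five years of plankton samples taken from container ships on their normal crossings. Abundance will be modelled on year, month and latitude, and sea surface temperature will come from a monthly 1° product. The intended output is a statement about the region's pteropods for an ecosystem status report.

In open North Atlantic ship records, sampled locations can show flat or falling temperatures within a warming province, even after latitude and month adjustment. For this Pacific survey we will assume neither agreement nor mismatch.

Before interpreting abundance, we will fit temperature = month effect + a × centred latitude + b × elapsed years + Normal error, separately to our sampled cell-months and to the complete regional grid. We will compare the estimates of b and their 95% intervals. If they agree, the report will use the regional warming rate. Otherwise, it will present the pteropod trend as describing the samples alone.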